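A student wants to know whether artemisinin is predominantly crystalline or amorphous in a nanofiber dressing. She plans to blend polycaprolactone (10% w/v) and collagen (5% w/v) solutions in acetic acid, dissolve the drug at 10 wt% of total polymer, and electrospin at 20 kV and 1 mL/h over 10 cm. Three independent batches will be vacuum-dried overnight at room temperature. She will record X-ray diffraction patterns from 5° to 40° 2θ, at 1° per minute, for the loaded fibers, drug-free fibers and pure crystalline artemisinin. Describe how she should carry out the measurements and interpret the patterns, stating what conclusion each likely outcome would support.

The main thing to settle is whether she would see the crystals if they were there. The drug is about 9% of the solids, so predominantly crystalline means more than roughly 4.5% of the mat. Laboratory diffraction typically detects roughly 1–2% of a well-crystallised organic compound, so a slow scan of enough material should be adequate. Very small crystals would broaden the peaks, so she should look for weak, broad features too.

Polymer overlap is unlikely to defeat her. With copper radiation, polycaprolactone peaks near 21.4° and 23.7° and collagen gives broad humps, whereas artemisinin has a strong reflection near 12° and another near 7°. She should rely on that low-angle region. Drug loss would also remove peaks, but losing most of it during room-temperature drying is unlikely, and an HPLC assay of the mat would confirm the loading.

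Have her stack similar masses of each mat flat on a low-background holder, at the same height, without grinding or heating, and spin the sample if possible. She should scan all three batches with identical settings at a recorded time after drying, since amorphous drug can crystallise in storage. Blank fibers spiked with crystalline drug at about 2%, 4.5% and 9% will give her a detection limit and an approximate calibration.

If the loaded fibers resemble the blank while the spiked samples show clear peaks, she can conclude that the artemisinin is predominantly amorphous or molecularly dispersed, which diffraction cannot distinguish. Matching drug peaks with areas approaching the 9% standard support predominantly crystalline drug. Weaker peaks indicate a mixture, with the 4.5% standard as the rough dividing line. New sharp peaks absent from both references suggest another crystal form and need identifying. The polycaprolactone peaks should persist in every case and say nothing about the drug's state.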